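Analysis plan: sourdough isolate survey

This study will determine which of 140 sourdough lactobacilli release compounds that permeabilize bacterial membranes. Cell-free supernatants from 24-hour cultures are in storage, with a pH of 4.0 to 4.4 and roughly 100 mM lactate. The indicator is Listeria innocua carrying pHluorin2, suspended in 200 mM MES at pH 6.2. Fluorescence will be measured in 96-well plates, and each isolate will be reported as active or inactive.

The 400/480 ratio of pHluorin2 reports membrane integrity only while the spectrum keeps its two excitation peaks. Acidic supernatants containing this much lactate can erase them despite the MES, creating both missed producers and spurious hits.

All supernatants will therefore be brought to pH 6.2 with NaOH before a 30-minute, 1:1 incubation with indicator. Each plate will carry sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer controls. We will excite at 400, 440 and 480 nm and collect emission at 520 nm.

Validity will be decided before activity. Any well in which F440 equals or exceeds the mean of F400 and F480 will be recorded as invalid, checked for pH and rerun. It will never count as inactive. Dim or borderline wells will receive a full excitation scan for comparison with controls.

For valid wells, R is F400/F480 and percent intact is 100 × (R − Rnisin)/(Rmedium − Rnisin). Isolates scoring 50% or less will be confirmed using fresh, precisely adjusted supernatant. Negatives will apply only to this indicator, dose and culture condition.

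Because evidence for the spectral collapse is narrow, we will also compare control spectra with and without neutralization.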